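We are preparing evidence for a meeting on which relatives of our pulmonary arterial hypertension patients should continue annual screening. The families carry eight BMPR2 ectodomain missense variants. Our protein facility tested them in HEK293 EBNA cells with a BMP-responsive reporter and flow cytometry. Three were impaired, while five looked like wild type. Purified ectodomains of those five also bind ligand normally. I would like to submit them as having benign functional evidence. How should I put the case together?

Withhold the benign evidence until the five have passed in endothelial cells and a second non-production host, and do not reduce screening on these data. HEK293 EBNA cells can show normal signalling and surface expression for a variant that fails elsewhere, possibly because they fold it better. Normal binding by purified protein does not exclude this. Nor do your three impaired variants, since binding defects show up in production cells too.

1. Use pulmonary endothelial cells and an unrelated host, such as a liver-derived line. Retest all five. This matters more than any other step.
2. Flag changes at glycosylation sites, cysteines and buried positions, as these could disturb folding.
3. In each host, include wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding or glycosylation mutant. If that last control looks normal, the host cannot support normal calls.
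4. Establish a wild-type signal first. Full-length BMPR2 may express too poorly, in which case use the short form lacking the cytoplasmic tail. It cannot assess tail variants, and it signals without added ligand, probably through serum or cell-derived BMPs. Titrate DNA below saturation, serum-starve and include unstimulated wells.
5. Correct for transfection efficiency and calculate (variant − empty vector)/(wild type − empty vector) within each host. Match constructs, readout and timing, and measure surface expression everywhere.
6. Set thresholds from each host's benign and pathogenic controls. Passing in both new hosts means functionally normal. Failing in both means damaging, whatever the facility found. Other patterns are host-dependent or indeterminate.
7. Where hosts disagree, compare surface-to-total receptor ratios and glycan maturation.

Evidence for masking is limited, its frequency is unknown, and assay differences may contribute. The folding explanation is untested. Running HEK293 EBNA alongside under identical conditions will show whether the host matters for your variants. Take the confirmed calls to the meeting, together with segregation and clinical findings.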